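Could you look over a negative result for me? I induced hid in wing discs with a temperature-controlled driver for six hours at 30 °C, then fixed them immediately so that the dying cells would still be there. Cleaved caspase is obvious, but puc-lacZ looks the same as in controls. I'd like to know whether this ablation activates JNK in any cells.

You probably fixed too early, because puc-lacZ appears hours after caspase activation. Keep your 6 h pulse, but return the larvae to 18 °C for 6 h before dissecting. Expect reporter in both dying cells and survivors, judged against identically shifted larvae without hid. If it stays at baseline, lengthen recovery first, since these timings are only qualitative starting points. Resist switching to overnight induction. Cells far into apoptosis lose the reporter, so a 16 h pulse plus recovery can make it seem that survivors alone respond.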